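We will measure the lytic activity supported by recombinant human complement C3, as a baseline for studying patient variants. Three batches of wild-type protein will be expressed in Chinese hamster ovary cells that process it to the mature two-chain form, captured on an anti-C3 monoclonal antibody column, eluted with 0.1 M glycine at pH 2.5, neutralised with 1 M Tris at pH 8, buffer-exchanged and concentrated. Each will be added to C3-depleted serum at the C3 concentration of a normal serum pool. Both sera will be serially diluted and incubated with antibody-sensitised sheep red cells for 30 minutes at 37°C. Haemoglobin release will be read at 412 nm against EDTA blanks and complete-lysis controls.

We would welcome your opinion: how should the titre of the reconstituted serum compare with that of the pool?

I would expect correctly processed C3 to restore depleted serum, provided it stays native through purification. To support lysis, it needs an intact internal thioester, which lets newly formed C3b attach to the red cell and build the C5 convertase.

That makes me worry about elution at pH 2.5. The thioester survives only because the folded protein shields it, and acid this strong disrupts that fold. The protein then converts to a haemolytically inactive, C3(H2O)-like form or aggregates. Neutralisation and buffer exchange will not reliably reverse this. The product can still show two normal chains on a reducing gel and give the expected concentration, and all three batches would share the defect.

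Could enough survive? C3 is in relative excess in classical pathway lysis, so a modest loss might barely move the titre. Here, though, I expect most of it to be inactivated, and serial dilution erodes whatever reserve remains. The altered C3 could also form fluid-phase convertases with factor B and consume surviving native protein.

I therefore expect a titre well below the pool's, possibly close to that of depleted serum alone, making it a misleading wild-type baseline. I would purify near neutral pH by ion exchange and gel filtration, and confirm the thioester by methylamine-sensitive thiol release or autolytic cleavage. Native plasma C3, added back with and without the same acid exposure, would show both the damage and the titre that the depleted serum can actually reach.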